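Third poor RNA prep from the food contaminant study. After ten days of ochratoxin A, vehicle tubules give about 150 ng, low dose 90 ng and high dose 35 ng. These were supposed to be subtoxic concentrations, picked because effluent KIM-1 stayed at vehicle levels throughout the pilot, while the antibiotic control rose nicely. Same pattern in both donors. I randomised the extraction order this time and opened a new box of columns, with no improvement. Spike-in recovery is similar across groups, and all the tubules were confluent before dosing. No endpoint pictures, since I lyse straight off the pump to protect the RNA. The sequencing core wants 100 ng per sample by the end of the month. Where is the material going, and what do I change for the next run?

Most likely the ochratoxin is killing or detaching cells, which wash away before lysis. Dose-dependent loss with even spike-in recovery clears the extraction. Flat KIM-1 doesn't establish a subtoxic dose, because cells must make and shed it, and ochratoxin, which inhibits protein synthesis, can injure tubules without raising it. Your control shows only that the chips report that antibiotic's type of injury.

Check saved effluent for LDH, remembering that freezing lowers activity. Next run, photograph tubules on the pump, assay fresh effluent daily, and count nuclei and dead cells in spare chips at every dose, using Hoechst, calcein AM and ethidium homodimer-1. Fewer nuclei means cell loss, while normal counts and viability suggest less RNA per cell. Choose subtoxic doses from these counts.

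For the deadline, add doses three- and tenfold below your low dose, plus a day 3 harvest, and pool two or three tubules per replicate within each donor. Ask the core about low-input libraries, since 35 ng is usually ample, though your high-dose samples may mainly profile survivors.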